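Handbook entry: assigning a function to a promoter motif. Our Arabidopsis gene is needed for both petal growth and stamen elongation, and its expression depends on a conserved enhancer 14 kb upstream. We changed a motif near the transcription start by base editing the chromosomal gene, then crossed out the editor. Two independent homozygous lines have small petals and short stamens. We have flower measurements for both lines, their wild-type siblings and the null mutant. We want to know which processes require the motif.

Most people would first compare the edited lines with wild type and the null, and assign the motif to each process that fails. Here that is the right approach.

1. Check what drives the gene. A double defect can mislead when it comes from a rescue construct whose enhancer has been cut down to its conserved core. Such a construct may barely work, so a motif can appear essential for a process that a longer fragment would support without it. These edits are in the chromosomal gene, where the enhancer retains all its flanks and its native spacing. There is no fragment to lengthen, so proceed with the lines you have.

2. Confirm each edit by sequencing the surrounding promoter. Base editors can change neighbouring bases, and the conclusion should rest on changes within the motif.

3. Compare each line with its wild-type siblings and the null at the same floral stage. The siblings control for background, and the null shows what complete loss of function looks like.

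4. Analyse petal size and stamen length separately, because one process may depend on the motif more than the other. Average the flowers from each plant and treat plants as replicates, since flowers on one plant are not independent.

5. Check that the two lines agree. Agreement makes an unrelated mutation an unlikely explanation.

6. Report each effect with its confidence interval. If a trait matches the null, say that the motif is required for the gene's function in that process under your growth conditions. If it lies between the null and wild type, say that the motif contributes.

If both defects hold up in these comparisons, conclude that normal petal growth and normal stamen elongation both need the motif.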